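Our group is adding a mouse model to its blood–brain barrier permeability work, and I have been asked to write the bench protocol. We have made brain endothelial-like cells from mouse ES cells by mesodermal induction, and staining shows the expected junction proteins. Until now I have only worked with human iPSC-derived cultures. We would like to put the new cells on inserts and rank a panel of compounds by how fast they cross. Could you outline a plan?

Resistance across these mouse monolayers builds for about a week and then holds for several days, whereas many human cultures peak by 48 hours. Your old timetable would therefore rank compounds through a leaky layer, even with junction proteins present. Write three instructions into the protocol. Plate on collagen IV/fibronectin, as laminin-511 yields around half the tightness. Replace the retinoic acid-supplemented medium every day. Run the panel when daily resistance readings level out, in the day 5–10 window. Since this pattern is known from just one line, chart your first batch before fixing dates.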